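Can supplying more of something essential make a method work worse?

Biochemists fish for a transcription factor's partners by attaching the factor to immobilised DNA and adding nuclear extract. Beyond a certain loading, the catch can shrink, possibly because escaped factor holds partners in solution. Variants peak at different loadings, so testing them identically can rank them wrongly.

Yeast geneticists destroy chosen proteins using a receptor triggered by auxin. Very high receptor production can leave more of some targets than moderate production, perhaps because target and disposal machinery end up on separate receptors.

Both methods have an optimum, and the cost of overshooting varies with the subject.

**Exercise**

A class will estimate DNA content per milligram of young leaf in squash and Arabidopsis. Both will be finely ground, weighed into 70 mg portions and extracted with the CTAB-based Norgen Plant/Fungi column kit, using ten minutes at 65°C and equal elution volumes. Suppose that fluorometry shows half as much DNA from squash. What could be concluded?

**Solution**

Two materials receive one strong treatment, which may overshoot for only one of them. Temperature takes the place of factor loading or receptor level, and the species are the variants. Heat may release mucilage that hampers column binding, so the class risks reporting poor recovery as low content.

The result would not show that squash contains less DNA. In this kit, room-temperature lysis roughly triples squash yield while leaving Arabidopsis about unchanged, enough to reverse the ranking. Split about ten frozen powders per species into equal masses, lyse for ten minutes at either 25°C or 65°C, and calculate the geometric mean of the paired yield ratios separately for each species. Report even the better yields as recoverable DNA rather than total content.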